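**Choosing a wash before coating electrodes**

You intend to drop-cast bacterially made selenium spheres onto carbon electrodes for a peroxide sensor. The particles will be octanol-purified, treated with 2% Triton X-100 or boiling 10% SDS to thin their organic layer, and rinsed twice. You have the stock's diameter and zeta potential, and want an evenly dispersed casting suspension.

**Problem:** Choosing by mildness can backfire. Triton removes less cap than boiling SDS, yet can cause more aggregation. SDS findings conflict between laboratories without explanation: particles from the same strain may keep their diameter or enlarge progressively as cap disappears.

**Check:** Compare your stock with identically rinsed water-only, Triton and SDS portions. Measure diameter, polydispersity and zeta potential, and confirm aggregates by electron microscopy. Separately assay protein, carbohydrate and lipid per milligram of dry particles.

**Action:** If water-only particles grow, adjust pelleting and resuspension first. Coat electrodes using a wash that thins the cap without further degrading stability.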